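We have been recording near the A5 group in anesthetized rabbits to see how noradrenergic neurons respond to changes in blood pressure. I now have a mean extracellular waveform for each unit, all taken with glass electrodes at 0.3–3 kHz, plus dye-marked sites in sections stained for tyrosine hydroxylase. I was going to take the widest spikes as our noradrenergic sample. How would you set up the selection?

Select on how late the trough falls relative to the first phase. Width alone lets in ordinary spikes that are slow throughout, and your targets may have no notch.

With each peak facing up, divide the time from onset to trough by the time from onset to the post-peak zero crossing. Expect about 1.5 for ordinary cells, and flag those beyond about 1.7. That is a provisional rat A7 value, so look for a gap in your rabbit ratios and split only there. Call flagged cells putatively noradrenergic if their sites lie among stained neurons.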